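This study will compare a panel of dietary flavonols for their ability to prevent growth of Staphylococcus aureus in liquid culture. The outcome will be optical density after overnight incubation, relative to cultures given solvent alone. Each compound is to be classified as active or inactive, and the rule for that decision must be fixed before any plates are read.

Classification will use twofold steps across 8–512 µg/mL, with matching cell-free compound blanks subtracted from every well. The top dose alone is insufficient because, in a reference S. aureus strain, kaempferol, quercetin and galangin inhibit less at two to four times their minimum inhibitory concentration. Since laboratories' results differ, we will check each compound's pattern in our strain, confirming any reversal by colony counts. We will report the lowest inhibitory concentration and any growth above it. A compound will be classed as inactive within this range only if every concentration permits growth.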